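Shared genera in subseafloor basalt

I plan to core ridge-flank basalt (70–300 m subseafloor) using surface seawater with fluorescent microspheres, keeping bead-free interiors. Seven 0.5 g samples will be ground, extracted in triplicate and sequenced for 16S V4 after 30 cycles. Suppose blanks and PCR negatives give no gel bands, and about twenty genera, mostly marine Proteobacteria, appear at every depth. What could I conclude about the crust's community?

Let's follow what touches the rock, starting with the seawater. Roughly, our 0.5 g might hold thousands of cells and surface water holds hundreds per microlitre, so we'd need around ten microlitres of intrusion to rival the residents. Well-delivered beads usually outnumber seawater cells and should reveal that much. They can be diluted or lodge in cracks, though, so we need to see them on the core exteriors, and count them before any flaming or solvent treatment dims them. Any bacteria in the bead suspension should travel with the beads. Heavy intrusion would also bring recognisable surface organisms, such as Prochlorococcus or Synechococcus. With beads outside and none inside, drilling water is unlikely to dominate.

Next we grind and extract. Fresh mineral surfaces bind DNA, which lowers our yield and gives background from tools and reagents more weight. A blank without a band can still contain DNA, and only covers the grinder if it passed through it. But if our samples give bands at 30 cycles and the blanks don't, reagents are unlikely to supply most of the product, and a largely marine list fits poorly with the usual freshwater and skin contaminants. Grinder carryover could spread a few rare genera between samples, but hardly the abundant ones if we clean between them.

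Should marine organisms at every depth surprise us? Ridge-flank basalt is a permeable aquifer fed by bottom seawater, so this is just what we might expect.

We can therefore reasonably conclude that the sampled crust carries a recurring, Proteobacteria-rich set of genera from 70 to 300 m, consistent with connection by circulating fluid. Sequencing the drilling water and blanks would help us vouch for individual genera. Our claim is about DNA present at this site, and leaves open whether the cells are active or the strains identical across depths.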